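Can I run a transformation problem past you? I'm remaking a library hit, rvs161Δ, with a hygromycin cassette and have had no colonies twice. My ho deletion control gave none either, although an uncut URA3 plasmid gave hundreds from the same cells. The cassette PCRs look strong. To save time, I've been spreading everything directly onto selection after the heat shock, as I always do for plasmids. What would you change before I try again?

Add a recovery step before selection. Hygromycin blocks translation, so cells need time to integrate the cassette and make the resistance protein before they meet the drug. URA3 selection doesn't need that, which explains why the plasmid worked while both deletions failed.

After the heat shock, pellet gently, remove the PEG and resuspend in 1 to 2 mL YPD. Shake for 3 to 4 hours at 30°C, then plate on YPD with 200 to 300 µg/mL hygromycin B. I'd plate half and leave the rest at room temperature overnight to plate next morning. Alternatively, plate on plain YPD and replica plate onto hygromycin the next day, which keeps the transformants independent. Allow three to five days for colonies.

Repeat the ho control and include a no-DNA control. If it still fails, check these in order:

- Efficiency may be too low. Hundreds of plasmid colonies is modest if you used 100 ng or more, and integration is far less efficient. Use about 10^8 log-phase cells, 1 to 3 µg of cassette, freshly boiled carrier DNA, fresh PEG and 30 to 40 minutes at 42°C.
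- The plates may be too strong. Streak a known hygromycin-resistant strain beside the parent, which is worth doing today. Only the resistant strain should grow.
- The cassette may be wrong despite the strong band. Confirm its size, that the template really is hphMX or hphNT1, and that each primer carries at least 40 bases of correctly oriented homology.

If ho works but rvs161Δ doesn't, use longer flanks of 300 to 500 bp, or delete one copy in a diploid and dissect.

Pick small colonies as well as large ones, restreak on hygromycin, and confirm both junctions and loss of the ORF. Freeze two or three independent clones promptly, since rvs161Δ loses viability on starvation and may keep poorly on old plates.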